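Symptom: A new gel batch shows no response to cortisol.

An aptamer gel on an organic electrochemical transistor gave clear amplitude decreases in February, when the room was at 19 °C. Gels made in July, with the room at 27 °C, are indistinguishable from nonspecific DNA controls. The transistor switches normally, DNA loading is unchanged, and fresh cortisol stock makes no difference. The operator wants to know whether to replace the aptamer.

Likely cause: The warmer aptamer may already sit in its binding shape. Cortisol would then bind with little refolding, leaving the layer's capacitance and the output almost unchanged. Fresh DNA would behave the same way.

Action: Test the July gels at controlled temperatures before discarding anything.

1. Run at least three gels and matched controls at 18, 21, 25, 27, 30, 35 and 37 °C, measured at the gel.
2. Let the blank amplitude ΔV₀ settle each time, then add increasing cortisol concentrations for 15 minutes each.
3. Record R = ΔV − ΔV₀, including its sign. A response that returns on cooling points to temperature. One may also appear on warming, in the opposite direction.
4. Run calorimetry at the silent temperature. Binding heat shows that the aptamer still binds, and a binding enthalpy that barely varies with temperature suggests little refolding.

Remedy: Thermostat the sensor well away from the null and calibrate there. Silent windows are documented for very few aptamers, so locate yours by measurement. If no temperature restores the response, investigate the gel preparation.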